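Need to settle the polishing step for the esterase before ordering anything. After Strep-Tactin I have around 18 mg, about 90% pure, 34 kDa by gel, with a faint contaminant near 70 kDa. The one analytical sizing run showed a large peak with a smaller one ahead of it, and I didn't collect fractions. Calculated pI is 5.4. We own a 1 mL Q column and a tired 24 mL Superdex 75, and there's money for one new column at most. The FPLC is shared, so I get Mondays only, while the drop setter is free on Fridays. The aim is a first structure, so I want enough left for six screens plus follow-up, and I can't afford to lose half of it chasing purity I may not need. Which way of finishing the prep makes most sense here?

I'd buy a Superdex 75 Increase 10/300 and finish with sizing alone. The earlier peak and 70 kDa band could be dimer or DnaK, and sizing should separate most of either.

On Monday, concentrate to about 12 mg/mL, spin, and run three 0.5 mL injections in 20 mM HEPES pH 7.5, 150 mM NaCl. Collect 0.3 mL fractions, check both peaks on a gel, and pool them separately without the valley. Expect roughly 12 mg, while six nanolitre screens need under 2 mg. Flash-freeze aliquots immediately, since monomer and dimer could re-equilibrate by Friday, then thaw, spin and set drops at 10 mg/mL.

If the earlier peak is esterase dimer, screen it too, as only one form may crystallize. For more, keep a third of the main pool concentrated at 4 °C and rerun it next Monday, since dimer sometimes accumulates.

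If cleaning restores sharp peaks on your old column, skip the purchase. Use the Q (pH 8, 50 to 500 mM NaCl) only if the contaminant persists and screens fail.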